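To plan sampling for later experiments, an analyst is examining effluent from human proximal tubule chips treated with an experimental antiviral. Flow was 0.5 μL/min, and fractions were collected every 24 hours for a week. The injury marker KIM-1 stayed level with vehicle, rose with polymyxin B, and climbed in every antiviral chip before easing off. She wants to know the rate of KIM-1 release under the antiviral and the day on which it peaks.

Effluent KIM-1 comes from cells that express the protein and shed it into passing medium. Some injuries fail to increase that release, so a flat trace from a new compound needs direct viability and exposure measurements, however well polymyxin B performs. This antiviral raises KIM-1 itself. There is no negative to validate, and the usual mass balance answers the question.

Let the cells release KIM-1 at an average rate R over a collection time t. The fraction then contains a mass R × t. At flow Q its volume is Q × t, so its concentration is C = R / Q, provided the inlet medium contains none. Hence R = C × Q.

A flow of 0.5 μL/min equals 0.72 mL/day, so multiplying C in pg/mL by 0.72 gives pg/day. Calculate this for each chip and fraction, and subtract the same day's vehicle mean to obtain the excess release. Find each chip's peak, allowing for transit through the outlet tubing, and summarize across chips. Daily fractions locate the peak to about a day.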